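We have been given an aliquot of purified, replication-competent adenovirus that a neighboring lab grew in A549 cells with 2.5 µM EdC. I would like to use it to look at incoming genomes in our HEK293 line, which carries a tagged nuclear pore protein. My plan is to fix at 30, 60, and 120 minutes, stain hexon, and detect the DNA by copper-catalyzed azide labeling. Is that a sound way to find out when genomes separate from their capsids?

Yes, go ahead. EdC is a problem when viral DNA has to acquire the label in HEK293 or HER911 cells, and then you would need 5-vinyl-2′-deoxyuridine with an intercalating acridine orange–tetrazine. Your genomes acquired their label in A549 cells, where EdC works. It is covalently part of the DNA and stays there on entry into HEK293 cells.

Bind the virus in the cold, wash, and warm the cultures to synchronize entry. At each time point, fix with 3% paraformaldehyde for 15 minutes, quench with 25 mM ammonium chloride for 10 minutes, and permeabilize with 0.5% Triton X-100 for 5 minutes. Immunostain hexon and your tag, then apply freshly mixed copper and azide reagents. Set the background with identically stained cells given unlabeled virus.

Count genome spots with and without associated hexon at each time. Expect fewer visible genomes early, because intact capsids shield DNA from this stain. Also measure the stock's labeled fraction on heat-opened particles on a coverslip, since some particles may carry no detectable label.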